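The DNA-binding protein TetR can switch on a reporter in rodent malaria parasites with no activating domain attached, and nobody knows why. People test domains by fusing them to TetR, then adding a drug that releases the fusion from DNA. Since everything leaves together, the domain collects credit for TetR's work.

I also read about compounds that slightly raise a protein's melting temperature, but only when one domain is present. Against solvent alone, that suggests a binding site. Yet detergent can give the same pattern, probably by clinging to greasy surfaces. Both comparisons take away a whole object to test one of its properties.

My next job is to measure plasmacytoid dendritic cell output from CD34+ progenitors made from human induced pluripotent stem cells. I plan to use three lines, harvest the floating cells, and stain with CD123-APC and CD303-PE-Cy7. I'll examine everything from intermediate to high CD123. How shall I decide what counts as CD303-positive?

The property I care about is antigen recognition, but a fluorescence-minus-one tube also takes away the antibody's Fc tail and dye. Those are my TetR, able to give signal by themselves, and a cell that holds them resembles the sticky protein domain. I would overestimate output.

In cord blood cultures, CD303 staining of CD123-intermediate cells can be mostly nonspecific, probably via the Fc receptor CD64, despite conventional blocking. Human IgG plus a commercial Fc blocker nearly erases it there and preserves CD123-high staining. For my lines, this is only a suspicion.

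I'll compare no block, our usual block, IgG, TruStain FcX, and IgG with FcX. Cyanine tandems can bind cells themselves, so I'll include IgG with monocyte blocker. Each blocker starts at 2.5 µL in 50 µL, for 15 minutes at room temperature, with no wash before staining. False signal should fall while true signal holds. If intermediate staining survives, I'll sort those cells and measure CD303 mRNA before counting them.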